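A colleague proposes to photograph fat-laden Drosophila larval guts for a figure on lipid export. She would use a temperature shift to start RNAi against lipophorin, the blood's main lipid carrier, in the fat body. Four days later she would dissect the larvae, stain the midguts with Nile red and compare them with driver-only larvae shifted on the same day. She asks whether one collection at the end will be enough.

The usual approach is to induce for a long time and collect once, and its flaw is that a short-lived effect can pass unseen. That happens when dominant-negative dynamin is switched on in the absorptive gut cells of second instar Drosophila larvae. Droplets occupy most of the posterior midgut at 6 hours but have nearly vanished at 24, so anyone wanting loaded guts from those animals should collect at around 6 hours.

Her plan, however, removes lipophorin at its source in the fat body. She is not inducing a dynamin block in the gut. With this knockdown, larval guts are still loaded days later, as they are after fat body RNAi against lipid transfer particle or microsomal triglyceride transfer protein. The accumulation she wants to photograph lasts long enough for her schedule.

Her driver-only larvae also share the temperature shift, which makes them the right comparison. She has no need for an earlier harvest or an added time course. She should collect on day four and image both groups with the same settings.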